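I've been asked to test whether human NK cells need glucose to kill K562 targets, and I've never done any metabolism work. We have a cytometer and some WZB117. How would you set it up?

I'd use a four-hour flow killing assay with glucose withdrawal as the main test. WZB117 is only supporting evidence, because it can act off target and also affects K562 cells.

1. Isolate NK cells from at least three donors and rest them overnight in complete medium with about 1 ng/mL IL-15.
2. Prepare glucose-free RPMI with 2 mM glutamine and 10% dialyzed FBS, since ordinary serum contains glucose. Add 11 mM glucose back to half as your control.
3. Wash the NK cells twice in glucose-free medium. Pretreat for one to two hours with glucose, without glucose, or with glucose plus WZB117 at 3, 10 and 30 µM. Include WZB117 without glucose, where further suppression suggests an off-target effect. Match DMSO throughout at 0.1% or less.
4. Label K562 cells with CellTrace Violet, wash them in glucose-free medium and plate 10,000 per round-bottom well. Add NK cells at 5:1, 2.5:1 and 1:1 in triplicate, maintaining the treatments.
5. Include targets alone in every condition to measure background death, and NK cells alone to check viability.
6. Spin at 100 × g for one minute, incubate for four hours at 37°C and add a viability dye. Keep the scatter gate wide, because dying targets shrink.
7. Calculate specific killing as 100 × (sample death − background death)/(100 − background death), using percentages of labeled targets. Aim for background below 10%, and treat donors as your replicates.

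Save supernatant from dense NK-only wells for a lactate kit, which tells you whether the treatments actually reduced glycolysis. In activated human CD4+ T cells, WZB117 can lower respiration at doses too low to fully block glycolysis, so there may be no selective dose. This varies between labs and may not hold in NK cells, so before relying on the drug, borrow a flux analyzer and check oxygen consumption at each dose.

Short-term killing often survives glucose withdrawal, so no difference is a credible result. In that case, deprive the NK cells alone overnight, recount live cells and assay with and without glucose to test longer-term dependence. If killing falls, CD107a staining will show whether degranulation is affected. For an independent check, pretreat NK cells with 2 to 10 mM 2-deoxyglucose and wash before adding targets.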